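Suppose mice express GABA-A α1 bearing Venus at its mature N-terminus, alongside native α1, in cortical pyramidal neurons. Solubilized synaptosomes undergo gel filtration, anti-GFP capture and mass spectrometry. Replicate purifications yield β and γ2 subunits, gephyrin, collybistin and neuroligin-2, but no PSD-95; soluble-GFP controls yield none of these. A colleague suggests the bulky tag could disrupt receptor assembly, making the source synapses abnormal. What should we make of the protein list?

If this list turned out to be wrong despite clean controls, I would look first at what soluble GFP cannot test. It reveals proteins that stick to the tag or beads, but says nothing about whether tagged α1 behaves normally.

Could Venus have spoiled assembly? To mislead me, it would have to divert much of the captured subunit into abnormal complexes. Yet unassembled α1 is largely retained in the endoplasmic reticulum and degraded, whereas these preparations contain β and γ2 together with an inhibitory postsynaptic scaffold and adhesion protein. The mature N-terminus is extracellular, generally tolerates fluorescent tags, and lies across the membrane from the loop that binds gephyrin. Native α1 is also still present. Subtle changes in gating or receptor number remain possible, but would hardly create this set of partners.

The other step that control cannot see is solubilization, when membrane proteins might end up together in mixed fragments or aggregates. If that dominated, I would expect abundant excitatory synapse material too. The absence of PSD-95 argues against it, although that protein's poor solubility makes this supporting evidence only.

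I would therefore accept the list as components of α1-containing inhibitory postsynaptic complexes in these pyramidal neurons. The recovered partners themselves argue against serious disruption by the tag. The list needn't be complete, and co-purification doesn't mean that each protein touches α1 directly, but I see no reason to attribute it to abnormal synapses.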